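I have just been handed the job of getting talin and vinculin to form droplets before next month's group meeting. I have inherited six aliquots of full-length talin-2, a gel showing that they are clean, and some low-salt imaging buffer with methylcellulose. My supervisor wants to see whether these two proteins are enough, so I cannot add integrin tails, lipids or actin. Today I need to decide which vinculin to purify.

The obvious first try is the standard N773A/E775A mutant, but I would be wasting my talin. It loosens only one of vinculin's two head–tail contacts, and the other would still block condensation. Could I just use the talin-binding D1 piece? No, that fails too, probably because it leaves talin dimers unconnected. With nothing else to open talin, I need full-length vinculin released at both contacts. I will add K944Q, R945Q and K1061Q to N773A/E775A and verify all five changes. I will also keep this buffer, since the requirement could differ elsewhere.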